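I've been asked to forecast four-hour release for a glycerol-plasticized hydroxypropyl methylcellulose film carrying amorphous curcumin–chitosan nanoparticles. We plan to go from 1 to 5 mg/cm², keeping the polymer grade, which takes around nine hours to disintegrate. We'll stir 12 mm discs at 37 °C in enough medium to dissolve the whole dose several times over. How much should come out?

Most people would fear saturating the bath, but its capacity rules that out. I'm less comfortable extrapolating upward with a hydrophobic substance, since responses to these can turn over, sometimes because the excess gathers into an unavailable form. There's a greasy peptide that inhibits bacteria around an agar well at low doses and, for unknown reasons, stops doing so at high ones.

My crowded place is the gel interior, however roomy the bath. Drug probably dissolves there faster than it escapes, then precipitates. Square-root scaling would overpromise severalfold, and so would assuming unchanged mass.

The size is something I have to know about this system: expect about 60% release at low loading, but only a few percent at high. That means fewer milligrams from five times the drug. I'll forecast that, run both loadings, and include low standards. I'll also propose a hydroxypropyl starch version, whose earlier disintegration goes with much fuller release, rather than trying another plasticizer or additives that help only lightly loaded films.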